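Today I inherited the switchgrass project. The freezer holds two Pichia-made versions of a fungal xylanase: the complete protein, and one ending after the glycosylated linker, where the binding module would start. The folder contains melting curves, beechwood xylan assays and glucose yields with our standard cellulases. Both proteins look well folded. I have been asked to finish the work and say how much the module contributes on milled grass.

Data like these come from snipping off a module and assigning whatever changes to its absence. But that snip also leaves a glycosylated linker dangling, which can make an enzyme worse on biomass than having no linker. I could overcredit the module severalfold, and neither the melting curves nor the xylan assays would warn me. The literature is divided, so I need my own check.

I'll make a third Pichia protein containing only the catalytic domain. I'll model its final helix and leave a few spare residues after it, since a close cut might sacrifice stability. Then I'll measure its melting point, extend it if necessary, and keep digestions well below all three melting points.

Next I'll vary each protein's molar loading at least a hundredfold, holding cellulases, solids and time constant. At several glucose targets, I'll interpolate doses and their errors.

Domain-only dose over complete-protein dose gives me the combined worth of module and linker. Linker-bearing dose over domain-only dose gives the dangling linker's effect. If that clearly exceeds one, I'll headline the combined worth and present both.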